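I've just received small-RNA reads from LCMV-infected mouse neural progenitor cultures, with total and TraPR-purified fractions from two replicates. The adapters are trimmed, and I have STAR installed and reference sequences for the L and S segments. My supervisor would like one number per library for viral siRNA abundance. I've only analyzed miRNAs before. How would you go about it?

Your most important job is to distinguish likely siRNAs from viral 5′-end fragments that carry an extra, non-templated G. These can dominate the viral reads and seem to arise largely without Dicer. Although typically 20 nt long, they have 21-nt relatives that would inflate a simple size count. TraPR does not clear them, so treat both fractions alike.

First, build one index from mouse plus L and S. Verify that the viral ends are complete, and note whether they already include the G. Map reads of 18–32 nt using these options:

--alignEndsType Local
--outFilterMatchNmin 16
--outFilterMismatchNoverLmax 0.1
--alignIntronMax 1
--outFilterScoreMinOverLread 0
--outFilterMatchNminOverLread 0

Local alignment preserves the G as a soft clip, whereas end-to-end mapping can reject the read or record a mismatch. Accept up to three clipped bases and use the full read length. Because the ends are similar, keep multimappers, each counted once.

Next, list your top viral reads with their position, strand, length and added bases. Flag any that begin at either end of L or S with the extra G, which reverse-strand records display as a final C. Leave every other terminal read in, because the ends are also rich in probable Dicer products.

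Your number is 1,000,000 × unflagged 21–23-nt viral reads from both strands ÷ host miRNA reads. Give your supervisor the version including flagged reads as well. How much they inflate the window is not established, and some could be true siRNAs, so the pair shows how much the decision matters in your cells.

Finally, check for a peak around 22 nt on both strands. Examine phasing by counting 5′ positions modulo 22 per strand, over whole segments and over the terminal 100 nt, and verify that one abundant sequence isn't driving it. Compare with Dicer-deficient cells if you can get them. If there is no peak, call your result candidate siRNA-sized reads.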